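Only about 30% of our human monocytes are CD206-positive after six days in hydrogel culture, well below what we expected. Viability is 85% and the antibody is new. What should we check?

My first suspicion is that the cells aren't getting enough differentiation signal, but check the staining first because the antibody is new. The quickest test is to grow the same donor's cells on plastic with 50 ng/mL M-CSF for six days, adding 20 ng/mL IL-4 for the last two. Most should be CD206-positive. Put half through your gel recovery procedure, then stain both halves alongside the gel cells.

1. If only the gel cells are low, look at the culture. Many gels induce little CD206 alone, so add M-CSF and IL-4 as above, use fresh aliquots and feed every two to three days. If you already do, try a thinner or softer gel and check for endotoxin. If you're using nanocellulose without cytokines, check its surface group, since phosphorylated fibrils can induce much more CD206 than carboxylated, sulfated or native ones.
2. If both controls are low, suspect the staining. Titrate the antibody, compare it with a proven one, use Fc block and gate on live singlets with a fluorescence-minus-one control, since macrophages are autofluorescent.
3. If only the processed control drops, recovery is damaging the epitope or losing cells. Shorten digestion, avoid trypsin and count your yield, because 85% viability only describes the cells you retrieved.

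Also confirm with CD45 and CD14 that lymphocytes aren't diluting your percentage, and compare three donors before changing materials. If recovery remains troublesome, stain an intact gel for confocal imaging or measure MRC1 by qPCR.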